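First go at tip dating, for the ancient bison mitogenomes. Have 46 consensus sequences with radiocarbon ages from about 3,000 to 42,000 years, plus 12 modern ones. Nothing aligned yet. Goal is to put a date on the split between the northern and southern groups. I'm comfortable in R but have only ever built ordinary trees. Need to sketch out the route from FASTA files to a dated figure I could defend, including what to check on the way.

I'd use BEAST 2, with the ancient samples calibrating the clock. Calibrate the radiocarbon dates with IntCal20 (rcarbon in R), and put all ages, including the modern ones, on one scale. Align with MAFFT, inspect the control region, and mask poorly covered sites and likely damage. Check the modern animals for cattle mitochondria.

Build an IQ-TREE tree with a yak outgroup to confirm that north and south really form separate clades. Drop the yak, then plot root-to-tip distance against age in TempEst, looking for older samples nearer the root and investigating outliers.

In BEAUti, enter ages as before present, since reversing the direction is an easy mistake. Keep constant sites, partition into codon positions, RNA genes and control region, and start with HKY plus gamma, a strict clock and a skyline coalescent. Give imprecise ages sampling priors. Run two chains of 50 million steps, discard 10%, and check in Tracer for agreement and effective sample sizes above 200.

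To defend the date, compare relaxed clock and constant population runs, sample from the prior alone, and shuffle the ages 10 to 20 times. The real rate interval should not overlap the shuffled ones.

Summarise with TreeAnnotator and plot with treeio and ggtree, showing the median, 95% HPD interval and node support. Report it as the maternal lineages' divergence, which can predate the population split.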